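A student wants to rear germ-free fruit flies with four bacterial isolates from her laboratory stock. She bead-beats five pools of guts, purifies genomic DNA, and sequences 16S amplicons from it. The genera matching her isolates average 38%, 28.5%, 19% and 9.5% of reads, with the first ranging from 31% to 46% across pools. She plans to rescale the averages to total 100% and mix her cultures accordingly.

**1. When are survey percentages especially risky as a recipe?**

They are risky when they come from RNA. Ribosome content varies among cells, so copying them can oversupply one strain and harm the host.

**2. Does that apply here?**

No. She sequenced genomic DNA, so her plan stands.

**3. What should she mix?**

Dividing by 95% gives 40%, 30%, 20% and 10% by volume, using suspensions of equal viable density. Since outcomes vary between labs, she should confirm survival and weight against natural-community and germ-free controls.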